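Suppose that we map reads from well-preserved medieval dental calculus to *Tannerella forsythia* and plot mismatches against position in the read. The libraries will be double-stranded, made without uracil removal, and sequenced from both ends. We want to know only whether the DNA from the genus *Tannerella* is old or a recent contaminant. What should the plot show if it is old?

Library preparation can erase signs of age, but these libraries keep their uracils.

The subtler issue is that we are labelling whatever a reference attracts, and it can attract different organisms in different samples. That misleads when their differences are credited to one species. Ancient calculus often holds *Candidatus* Tannerella abscondita, which maps to *T. forsythia* but lacks prtH and forsylisin, and so resembles an ancestor yet to gain virulence. Claims about such genes need assembly and average nucleotide identity first.

Its reads may well be here too. However, both species are *Tannerella*, and DNA from either decays alike. Species differences add mismatches throughout a read, whereas age concentrates them at the ends. Map as planned, and expect short fragments with C-to-T changes rising toward the 5′ end and G-to-A changes toward the 3′ end.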